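A microscopist would naturally assume that a rising correlation between two labelled proteins means that they are coming together. In STED super-resolution imaging, however, a scarce protein appears as faint, scattered dots, and this noise probably drags the correlation towards zero. Simply making more protein can then imitate a change in location.

The general point is that samples alike in the intended property can score differently when a second property also drives the number.

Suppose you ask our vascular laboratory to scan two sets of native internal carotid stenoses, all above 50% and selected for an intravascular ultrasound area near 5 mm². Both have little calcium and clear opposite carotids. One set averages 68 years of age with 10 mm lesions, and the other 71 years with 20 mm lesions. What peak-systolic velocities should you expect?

Equal areas do not guarantee equal readings. Velocity is your correlation coefficient, lumen area your true colocalisation, and length your protein abundance. The analogy cannot supply a direction, and resistance arguments point the wrong way. Empirically, from about 7 mm, longer lesions can have faster jets, for reasons still unknown.

The relation PSV = 0.31 × L/A + 2.02, with length L in mm and area A in mm², predicts about 2.6 m/s for your shorter set and 3.3 m/s for your longer one, with wide individual scatter. Judged by speed alone, the longer set would wrongly appear tighter.

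Microscopists can switch imaging mode, but here the correction belongs in the analysis. Send us total angiographic lengths, taken in diastole in the longest view, and model velocity against L/A. Experience elsewhere is mixed, so use your matched areas to check whether velocity really climbs with length before applying the correction to other patients.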